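Anyone used to tracking small blood clots in mouse brains would expect to find some a day after injection. In rats, there may be none. The clots arrive and block vessels, then disappear by an unknown route, leaving a brain that looks as though the injection failed.

Drug formulators can be similarly misled. During simulated digestion of certain oily formulations, the drug in the watery phase plunges within minutes and then partly recovers, possibly because early digestion products briefly overload the medium. The final sample conceals the depth of the dip.

The mechanisms differ, but each system keeps changing after the event of interest, and erases part of the record.

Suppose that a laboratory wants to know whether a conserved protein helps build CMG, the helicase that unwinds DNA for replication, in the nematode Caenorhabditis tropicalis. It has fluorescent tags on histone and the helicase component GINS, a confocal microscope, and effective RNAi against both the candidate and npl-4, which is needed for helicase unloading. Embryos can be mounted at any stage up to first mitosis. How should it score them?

Building a helicase is a brief event, and scoring at first mitosis under npl-4 RNAi would leave a long gap before anyone looks. Whatever forms and vanishes within that gap will seem never to have formed. A bare mitotic chromosome could thus be as deceptive as the empty rat brain or the last digestion sample. In C. elegans, embryos depleted of the activator SLD-2 recruit GINS but have little CMG at mitosis, even with unloading blocked. Inactive helicase may be less stable, though this is unproven. An activator could be mistaken for a builder in the related worm too.

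The laboratory should therefore leave npl-4 alone and film the female pronucleus from the end of meiosis II. Here C. elegans offers a convenience that no analogy predicts: either defect keeps the chromosomes condensed for longer, making bound protein visible. Missing GINS indicates failed assembly, given normal origin licensing and nuclear GINS, while lingering GINS suggests failed activation. Before classifying the candidate, check that depleting CDC-45 gives the first picture in C. tropicalis, and depleting SLD-2 the second.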